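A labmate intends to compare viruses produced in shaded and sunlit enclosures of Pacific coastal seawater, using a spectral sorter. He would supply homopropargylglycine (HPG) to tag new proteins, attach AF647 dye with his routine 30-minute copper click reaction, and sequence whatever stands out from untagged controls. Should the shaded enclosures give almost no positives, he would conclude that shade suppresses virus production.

The routine half-hour reaction can leave new viruses indistinguishable from noise in Pacific coastal water, so few positives would not establish suppression. Six hours increases their brightness and decreases background in that water, and the preparation works on spectral as well as conventional sorters. The DNA remains sequenceable. He should react samples from both light treatments, including their untagged controls, for six hours with fresh, argon-bubbled reagents, capped and dark at room temperature. He should then set thresholds from those controls and sort.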